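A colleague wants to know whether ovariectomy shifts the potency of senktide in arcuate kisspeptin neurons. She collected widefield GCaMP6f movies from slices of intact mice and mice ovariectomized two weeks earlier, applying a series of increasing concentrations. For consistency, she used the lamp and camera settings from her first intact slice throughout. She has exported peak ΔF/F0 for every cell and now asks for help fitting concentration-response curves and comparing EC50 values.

The fits should wait until she has inspected the raw movies. These neurons can rest several times brighter after ovariectomy, even when indicator protein appears unchanged and spontaneous events are no more frequent. They also respond more strongly to senktide. Her settings may therefore have clipped the upper responses, creating a false plateau and pulling the apparent EC50 downward.

She should count pixels at the camera's maximum within each cell at every concentration, since cell averages can conceal partial saturation. Clipped peaks cannot be recovered by normalization, and dropping those cells would bias the sample.

If clipping is present, she needs new recordings, starting with a pilot of the top concentration in both groups. Should no common setting work, she can keep exposure and gain constant and match baseline histograms by changing illumination, starting with the 90th percentile below about 30% of full scale. She should record delivered power and compare curve maxima cautiously, because a larger F0 reduces ΔF/F0. The brightness effect rests on limited evidence, so her own unsaturated baselines are the best guide to its size.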